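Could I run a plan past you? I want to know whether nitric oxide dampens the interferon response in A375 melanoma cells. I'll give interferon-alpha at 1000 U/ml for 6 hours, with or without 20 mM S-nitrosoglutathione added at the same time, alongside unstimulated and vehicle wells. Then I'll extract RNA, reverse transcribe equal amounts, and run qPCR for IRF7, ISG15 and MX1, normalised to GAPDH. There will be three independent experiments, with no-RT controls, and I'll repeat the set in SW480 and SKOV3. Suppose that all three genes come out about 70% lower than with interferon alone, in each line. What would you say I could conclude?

The interpretation turns on the donor concentration. S-nitrosoglutathione is usually applied at roughly 0.1 to 1 mM, so 20 mM is twenty to two hundred times higher. Only part releases nitric oxide within six hours, but that load can still cause extensive thiol modification, impaired respiration and energy depletion. It also supplies large amounts of nitrite and glutathione products and, unless neutralised, can acidify the medium. Vehicle wells reproduce none of this.

Such injury could easily account for a 70% reduction. Interferon-induced transcripts must be made during the six hours, whereas GAPDH mRNA is abundant, long-lived and largely present beforehand. A general slowing of transcription would therefore lower all three ratios while GAPDH looked acceptable. Equal RNA input would not correct this, because most of that RNA is stable ribosomal RNA. Cells could also remain attached while badly impaired, and agreement across three lines is just what general toxicity would produce.

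The supported conclusion is only that 20 mM S-nitrosoglutathione reduces interferon-induced accumulation of these transcripts. Nonspecific stress is the likeliest explanation, so the result would not establish that nitric oxide regulates the interferon response, although it may do so at lower doses. The experiment should be repeated across roughly 0.05 to 1 mM in pH-matched medium, with ATP and membrane integrity measured at six hours, a decomposed-donor control and an unrelated inducible gene. Selective suppression in healthy cells, reproduced with a different donor such as DETA-NONOate, would support the intended claim.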